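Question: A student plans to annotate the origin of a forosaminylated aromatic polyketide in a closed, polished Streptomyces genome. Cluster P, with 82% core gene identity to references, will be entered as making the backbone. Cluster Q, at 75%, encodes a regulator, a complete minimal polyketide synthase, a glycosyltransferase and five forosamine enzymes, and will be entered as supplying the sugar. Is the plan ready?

Model answer: Assembly gaps are the usual worry, but this genome is closed.

The weakness is that a specific product is being inferred from broadly conserved genes. Their similarity probably follows evolutionary history more than product structure, so a true producer can be outscored on all of them. Findings differ among laboratories, making this a possibility to test.

Only its score supports P, whereas Q has genes for both backbone and sugar. The entry could thus invent a partnership and credit an uninvolved cluster.

The plan needs revising. The student should provisionally assign the whole molecule to Q, invoking cooperation only if a required function is absent or experiments demand it. Both clusters' transcripts should be compared in producing and nonproducing cultures. If Q tracks production, its ketosynthase should be deleted in frame, sparing the sugar genes. Loss of the compound, reversed by complementation, would justify entering Q as the backbone source too.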